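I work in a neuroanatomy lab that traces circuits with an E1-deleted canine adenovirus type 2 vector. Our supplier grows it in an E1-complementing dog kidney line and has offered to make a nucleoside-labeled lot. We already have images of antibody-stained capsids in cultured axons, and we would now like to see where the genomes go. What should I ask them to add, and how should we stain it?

Most people would request ethynyl deoxycytidine (EdC) and stain with copper and an azide. However, EdC fails to label human adenoviral DNA usefully in the complementing lines HEK293 and HER911, so a lot can grow well and still be invisible. E1 has not been shown to be the cause, and your canine system needs its own test.

Ask for infected producer-cell coverslips first, pulsed for four hours during viral replication with 2.5 µM EdC, up to 50 µM 5-vinyl-2′-deoxyuridine (VdU), or nothing. VdU is the analog that works in those human lines.

After fixation, quenching and permeabilization, mark replication compartments with a suitable antibody in far red. Click the EdC samples normally. Give VdU samples fresh 50 µM acridine orange–6-methyl-tetrazine in PBS at 37°C for 4 hours. Its intercalation drives the reaction, so do not swap in a generic tetrazine. Stain analog-free controls both ways.

If VdU lights up the compartments and yield is acceptable, have it present from 4 hours until harvest. Before moving to neurons, count what fraction of capsids stain above identically treated unlabeled ones.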